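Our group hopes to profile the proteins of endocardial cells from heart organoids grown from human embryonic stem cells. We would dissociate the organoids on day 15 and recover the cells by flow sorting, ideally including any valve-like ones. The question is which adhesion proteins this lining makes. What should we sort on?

Most people would reach for CD31 and CD144, then NPR3. The first two also label vessels, and NPR3 RNA is undetected in human fetal valve endothelium.

Start instead with live CD31+ CD144+ LEPR+ CLDN5− cells. In fetal heart, LEPR RNA marks endocardium, valves included, and CLDN5 RNA marks vessels. The live split works in an iPSC valve differentiation, but enrichment from organoids is unproven.

Check against CLDN5+ cells and total endothelium by qPCR. Commit to proteomics if your fraction has more endocardial ADGRG6 and TMEM108 and less vascular PDGFB and PREX2.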